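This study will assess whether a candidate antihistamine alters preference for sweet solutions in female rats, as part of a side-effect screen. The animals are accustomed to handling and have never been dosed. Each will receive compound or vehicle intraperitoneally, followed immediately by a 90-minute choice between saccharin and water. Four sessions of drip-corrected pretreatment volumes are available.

Water and saccharin volumes will be analyzed before preference, because an unfamiliar injection can lower the ratio simply by increasing water drinking. That concern rests on limited evidence from male mice drinking sucrose, so we will first measure our rats' vehicle response. If water rises, presession vehicle injections will continue daily until dosing, since alternate-day injections may leave the response intact. Our provisional readiness criterion is three consecutive injected sessions with water and preference within pretreatment ranges. The final vehicle sessions will provide the baseline, and changes will be compared with concurrent vehicle controls.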